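A hurried spectroscopist may declare a protein unfolded when it has merely clumped. Large particles lose the nuclear magnetic resonance signals of their folded cores, leaving mostly floppy segments visible. Whenever concentration changes how well molecules report, a failure of detection can pass for a defect in the sample.

**Exercise**

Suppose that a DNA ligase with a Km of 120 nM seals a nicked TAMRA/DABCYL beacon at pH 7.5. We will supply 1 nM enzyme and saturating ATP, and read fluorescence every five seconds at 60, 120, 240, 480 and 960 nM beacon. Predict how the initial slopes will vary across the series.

**Solution**

The reporter becomes sixteen times more concentrated, so interactions among its molecules could weaken the response. Sealing, like folding, might then be present but poorly seen. Expect rising slopes through 240 nM, but suspect that the last two will fall, falsely suggesting an inhibited enzyme.

The position of that turn has to be learned by measurement. One beacon of this kind lags above approximately 300 nM, possibly from intermolecular quenching, while modest gel evidence indicates uninhibited ligation to 1,200 nM. Put eight fitting points within 11–225 nM, although this barely approaches twice Km, and examine higher wells separately for lags. Entertain substrate inhibition only if early product amounts also fall on a gel with quencher-free substrate.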